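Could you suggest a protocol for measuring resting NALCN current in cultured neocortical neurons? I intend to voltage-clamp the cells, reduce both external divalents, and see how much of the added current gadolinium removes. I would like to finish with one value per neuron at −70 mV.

Record from −100 to −50 mV in TTX, because this response reverses near −60 mV and its size at rest can mislead. Subtract the low-divalent response in gadolinium from the response without it. If the remainder reverses well below NALCN's 0 mV, multiply its −100 mV value by 0.7. That assumes pure NALCN with constant conductance, so the truth could be higher or lower. Confirm identity by knockdown. At the most negative steps, look for a conductance plateau and sustained inward current. If both hold, report the estimate beside the net resting current; otherwise, call it unresolved.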